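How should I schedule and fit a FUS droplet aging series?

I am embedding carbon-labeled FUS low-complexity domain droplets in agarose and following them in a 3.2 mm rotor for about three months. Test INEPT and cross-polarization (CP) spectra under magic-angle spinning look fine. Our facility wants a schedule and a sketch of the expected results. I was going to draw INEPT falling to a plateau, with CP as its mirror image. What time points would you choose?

Change the sketch first. Droplets can form a solid shell around a liquid interior, and INEPT can become stronger and sharper over weeks even though solid has built up. The likely reason is faster tumbling of the protein that stays mobile. Water entering and thinning the interior is one proposed cause.

1. Sketch CP rising and eventually flattening. Separately, sketch INEPT slipping by perhaps a tenth over the first days, then climbing above its starting value. Use no fit that requires decay.
2. Collect both spectra as soon as the rotor is packed, then every few hours for two days. Even your earliest spectrum may contain substantial solid.
3. Fit an early slope to each signal. CP gain need not match INEPT loss, possibly because solid draws on protein whose intermediate motion hides it from both.
4. Return every week or two through the full three months. INEPT can continue upward after CP has plateaued. Budget for roughly 10% intensity uncertainty between visits.
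5. Track integrals and linewidths together. Narrower peaks and newly resolved J multiplets suggest faster motion. Area is approximately proportional to N × exp(−tH/T2H − tC/T2C), where N is the mobile population, tH and tC are the total proton and carbon transfer delays, and T2H and T2C are the transverse relaxation times. Measure both times and divide out the exponential. If the gain vanishes, relaxation accounts for it.
6. Age parallel samples for the whole period and run their supernatants on gels. Fragments indicate proteolysis, while a strengthening intact band suggests dissolution. Confirm by microscopy that droplets remain.
7. Adjust expectations if you switch to a bulk condensed phase. Expect little dip, a weaker late rise and slower CP growth, possibly because there is less surface.

This picture rests on limited evidence, and other labs have had mixed results. It may fail where droplets solidify throughout or RNA suppresses aging, so verify the direction and timing with your construct.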